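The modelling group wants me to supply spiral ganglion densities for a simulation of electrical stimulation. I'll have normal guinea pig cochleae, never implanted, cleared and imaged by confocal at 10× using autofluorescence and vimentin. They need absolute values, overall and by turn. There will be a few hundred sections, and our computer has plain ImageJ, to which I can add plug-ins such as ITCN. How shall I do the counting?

Electrode shadows are the obvious concern in this kind of imaging, but these ears will never have held an electrode.

What gives me pause is that an automated tally will be used as an absolute quantity. Every such tally rests on a rule for how little signal is enough, and some software fixes that rule out of sight. A permissive rule errs the same way in every image, so hundreds of sections would only give me a precise wrong answer.

That makes it matter where I get ITCN, since two versions exist. The natural place is the official ImageJ website, but that copy reportedly lacks a threshold control and works at 0.0. It returns roughly 160 detections for every 100 neurons counted by eye, probably because faint peaks qualify. The modellers would be stimulating neurons that don't exist.

My choice, then, is the UC Santa Barbara version at threshold 0.1. I'll begin with a 17 µm diameter and an 8.5 pixel minimum distance, adapted to our pixel size, and outline Rosenthal's canal in about five mid-modiolar sections per region. If anyone contributes counts made at 0.0 that I can't redo, multiplying by about 0.63 will do for the overall mean. It won't do for individual turns, where the factor runs from about 0.5 to 0.7. For the regional values, I'll calibrate each turn against blind hand counts of identical areas.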